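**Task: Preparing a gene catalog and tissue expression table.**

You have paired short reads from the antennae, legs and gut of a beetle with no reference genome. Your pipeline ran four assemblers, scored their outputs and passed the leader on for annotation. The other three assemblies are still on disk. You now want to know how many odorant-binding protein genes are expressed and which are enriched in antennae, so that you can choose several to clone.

**Likely trouble:** Your answer depends on how the leader was picked. RSEM-EVAL mainly follows completeness, and its size penalty does not reliably stop heavily duplicated or misassembled entries from winning. One gene may then look like several. TransRate leans toward correctness and low duplication, but its winner may hold your genes in pieces. The first often prefers Trinity, Trans-ABySS or RNA-Bloom and the second SPAdes, so a pipeline using one score has largely decided in advance.

**What to do:**

1. Filter all four assemblies at 200 bases, and give both scoring programs the same reads. Compare the orders. Reports from different labs conflict, and you may find anything from agreement to near reversal.
2. Tabulate single-copy, duplicated, fragmented and missing BUSCOs. Simply requiring high completeness will not help, because duplicated genes count as complete.
3. Assess redundancy using duplicated BUSCOs and TransRate's uncovered-base fraction. A lean assembly may have a few percent duplicated BUSCOs and a bloated one around a third. True paralogs and isoforms add to this, so judge the candidates against each other.
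4. Assess full-length recovery using complete BUSCOs and known insect proteins covered almost end to end by one contig. Do not sum coverage over contigs.
5. Base the decision on steps 3 and 4. Remove plainly incomplete or fragmented candidates, then select the least redundant among those of similar completeness.
6. If only redundant assemblies are complete enough, cluster or filter them and evaluate again. Duplication should drop while complete genes remain. A worse RSEM-EVAL score alone is no reason to undo this.
7. Examine contigs that match unrelated proteins, since even TransRate's favorite can contain chimeras.
8. Record both scores and your compromise, then annotate, group contigs into genes and quantify.

**Limits:** These tendencies come mainly from model organisms and default settings. The selection and cleanup advice has not been tested for its effect on annotation or expression accuracy, so confirm your cloning targets by RT-PCR and sequencing.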